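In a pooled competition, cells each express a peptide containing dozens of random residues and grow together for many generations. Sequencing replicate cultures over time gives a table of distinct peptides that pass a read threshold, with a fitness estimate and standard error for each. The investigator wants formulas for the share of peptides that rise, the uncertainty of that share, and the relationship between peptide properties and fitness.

The formulas follow from where the rows come from. Synthesis supplies independent founders, but construction and mutation can give a founder many slightly altered descendants. These are real molecules in the shared stock, so read thresholds and replication do not remove them.

Suppose N rows belong to F families of sizes m, and each family succeeds with probability q. If relatives share their outcome, the fraction of successful rows has variance q(1 − q)Σm²/N². This equals the familiar q(1 − q)/N only when every family is a singleton. A family holding a fifth of the rows swings the rate by twenty percentage points according to whether it wins. Families that large can occur, but their prevalence is poorly known, so measure yours.

1. Compute pairwise mismatch counts, including constant flanks. Use edit distance when lengths differ.

2. Plot them. With residue frequencies p, unrelated peptides match at a position with probability Σp², so L random positions yield about L(1 − Σp²) mismatches, typically 0.94L. Near matches therefore indicate common origin.

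3. Join every pair within a cutoff and call each connected group a family. Vary the cutoff and choose one where membership is stable. Without a plateau, inspect alignments and report sensitivity.

4. Tabulate family sizes and the apparent hits in the largest families.

5. Choose each family's member with the highest w = 1/SE², since choosing the fittest would favor lucky errors. If K representatives rise significantly, report K/F, a binomial interval based on F, and both N and F.

6. Fit regressions with a random family effect. For R², use family means Σwx/Σw with weights Σw. Many singletons shrink mixed-model residuals, so confirm conclusions using the representatives.

The result describes detectable families that beat the population mean, and it retains any survivorship bias. The reasoning does not justify collapsing designed variants or very short peptides that match by chance.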